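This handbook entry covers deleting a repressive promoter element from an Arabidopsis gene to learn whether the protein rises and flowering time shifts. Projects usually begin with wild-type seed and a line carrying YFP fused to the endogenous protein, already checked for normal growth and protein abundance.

Make the deletion in both wild-type and YFP plants.

1. Edit each line directly, because crossing will rarely separate such closely linked changes.
2. Grow both unedited parents alongside, so that each mutant has its own control.
3. Quantify expression in YFP plants as mutant over parental fluorescence, subtracting background and matching tissue and age for a fair comparison.
4. Judge flowering from untagged plants. Even a healthy line's fusion may be too weak for its excess to shift flowering.
5. Score YFP plants too, since nobody knows how often tags hide such effects.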